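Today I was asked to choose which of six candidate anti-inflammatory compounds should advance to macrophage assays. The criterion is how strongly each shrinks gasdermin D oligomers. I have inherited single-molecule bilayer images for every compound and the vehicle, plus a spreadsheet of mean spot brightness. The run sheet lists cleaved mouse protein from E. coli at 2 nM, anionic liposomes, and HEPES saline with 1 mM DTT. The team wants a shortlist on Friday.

That is millimolar DTT with only 2 nM gasdermin D. It may have suppressed membrane association even in the vehicle sample, leaving me to rank leftovers. Since reports conflict, I'll check vehicle with and without DTT, after buffer-exchanging the protein and caspase. Then I'll repeat the compounds without any reductant and compare spot density ahead of brightness, because blocked assembly could make spots vanish. Before anyone restores DTT for the cysteines' sake, I'll test for S-acylation, which even E. coli preparations can carry. The shortlist has to wait for those counts.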